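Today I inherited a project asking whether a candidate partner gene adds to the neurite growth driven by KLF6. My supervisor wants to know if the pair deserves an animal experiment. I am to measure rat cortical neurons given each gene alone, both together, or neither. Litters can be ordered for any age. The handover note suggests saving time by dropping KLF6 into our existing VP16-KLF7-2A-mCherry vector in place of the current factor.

Any claim about the pair depends on knowing what fully active KLF6 does alone. That makes the cloning shortcut my biggest risk. Placed ahead of 2A-mCherry, KLF6 can lose something like two thirds of its growth effect, however well VP16-KLF7 performs there. I might then credit the partner with growth that intact KLF6 could have delivered unaided.

The reason is unknown. Leftover 2A residues, incomplete separation and reduced expression are all possible, so red cells and a correct western band would not reassure me.

First, I will clone wildtype KLF6 under CMV, keeping its stop codon and adding neither a tag nor VP16. The partner and an inert EBFP control will each go into that same backbone.

Second, I will mark cells with a separate EGFP plasmid, at one part reporter to four parts test DNA. EBFP will fill unused shares so that each gene's dose and the total DNA stay constant. With one test plasmid, I expect at least nine in ten green cells to express it, a small dilution beside the linkage penalty.

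Third, I will use pups around postnatal day 7. Younger neurons grow more at baseline, which can obscure the benefit.

Fourth, after two to three days I will stain for βIII-tubulin and trace at least 200 green neurons per condition, comparing culture means from three or more litters.

Fifth, I will immunostain for KLF6 and the partner, especially in the combined condition, and adjust the ratio if co-expression is poor.

The warning rests on one configuration in one laboratory, and it does not settle whether IRES or reporter-first designs work. If the animal work needs a linked marker, I will culture that version beside untagged KLF6 and calculate (linked − control)/(untagged − control) from mean lengths. I will accept it only if the value is near one.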